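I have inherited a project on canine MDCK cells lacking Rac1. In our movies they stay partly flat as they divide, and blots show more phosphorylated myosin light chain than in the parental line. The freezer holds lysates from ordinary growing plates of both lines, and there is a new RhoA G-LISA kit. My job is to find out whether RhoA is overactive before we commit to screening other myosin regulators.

Those lysates cannot rule RhoA out. The defect appears at division, and Rac1 loss can raise RhoA specifically in G2. With a fraction f of cells elevated k-fold, I would read about 1 + f(k − 1), so a doubling in a tenth of the plate gives just 1.1-fold. That could pass for normal despite the myosin signal.

I need fresh, subconfluent plates of each line in constant serum: one with vehicle, one held at G1/S by a double 2 mM thymidine block, and, above all, one held in G2 with about 9 µM RO-3306 for 16–20 hours. I will pilot both blocks by DNA content. The G2 plates must be lysed on ice as the block ends, since the mutant might reach mitosis first after washout. Then I can equalize protein and compare lines within each condition, in three independent experiments.

The evidence for G2 rests on one cell model, so my cells could differ. If RhoA is up, I will test whether Y-27632 restores rounding in unsynchronized cultures.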